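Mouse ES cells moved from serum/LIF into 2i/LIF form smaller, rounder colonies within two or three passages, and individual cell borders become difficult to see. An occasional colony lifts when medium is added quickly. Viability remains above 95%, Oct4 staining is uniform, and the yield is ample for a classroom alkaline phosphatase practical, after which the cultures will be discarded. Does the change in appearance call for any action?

No, this is how healthy mouse ES cells normally look in 2i/LIF. The inhibitors hold them in a more uniform naive state, so they pack into small, domed colonies with indistinct cell borders. These grip the dish less firmly than the flatter colonies in serum, which explains the occasional one lifting. With your viability, Oct4 staining and yield, you can carry on as planned.

For the practical, have students add liquids slowly down the wall of the well so that the colonies stay put. Keep fixation to the kit's recommended time, often just one to two minutes in 4% paraformaldehyde, because overfixing reduces alkaline phosphatase activity. The compact colonies should stain strongly and be easy for the class to see.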